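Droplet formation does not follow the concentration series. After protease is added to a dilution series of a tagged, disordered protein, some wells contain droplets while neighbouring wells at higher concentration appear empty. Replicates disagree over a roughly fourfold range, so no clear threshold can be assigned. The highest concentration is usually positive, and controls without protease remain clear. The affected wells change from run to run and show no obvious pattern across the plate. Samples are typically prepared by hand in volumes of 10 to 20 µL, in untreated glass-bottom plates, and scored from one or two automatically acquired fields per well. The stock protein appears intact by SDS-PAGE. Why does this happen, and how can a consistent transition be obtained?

The likeliest cause is that droplets are present but the images miss them. Condensates settle and spread on untreated glass into films with little contrast, and one or two fields can easily miss those that remain, especially if autofocus picks the wrong plane. Bare glass also adsorbs a variable share of the protein in such small volumes. To check, search an apparently empty well by hand, from the glass upward and out to the edges. About 1% fluorescently labelled protein makes films much easier to see.

Passivate the glass with PEG-silane, or try 1 mg/mL BSA for 30 minutes followed by buffer rinses. Allow a fixed settling time, then acquire at least five to nine fields per well as short z-stacks referenced to the glass. Score droplet area fraction against a fixed cutoff.

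If the wells really are empty, suspect preparation next. Small pipetting errors, poor mixing and evaporation change both protein and salt concentrations. Make the dilution series in storage buffer so that carryover is constant, add protease from a master mix, and mix in low-binding tubes. Transfer 30 to 50 µL promptly into each well of a 384-well plate and seal it. Spin the stock beforehand to remove aggregates that could act as seeds.

Timing is the other candidate, because cleavage may be incomplete and nucleation near the threshold is slow and random. Run positive and negative wells on a gel, since an intact stock says nothing about the digest, and increase the protease if fusion remains. Even after full cleavage, weakly interacting prion-like proteins can need overnight to condense, so a well that is clear early may still be above the threshold. Image the sealed plate at 1, 4 and 24 hours at constant temperature. Fully cleaved wells that turn positive late point to nucleation, so score all wells at one time, after the boundary stops moving.

If imaging remains inconsistent, centrifuge equilibrated samples at the assay temperature and quantify the cleaved protein in the supernatant by gel. A plateau across several input concentrations gives the saturation concentration directly.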